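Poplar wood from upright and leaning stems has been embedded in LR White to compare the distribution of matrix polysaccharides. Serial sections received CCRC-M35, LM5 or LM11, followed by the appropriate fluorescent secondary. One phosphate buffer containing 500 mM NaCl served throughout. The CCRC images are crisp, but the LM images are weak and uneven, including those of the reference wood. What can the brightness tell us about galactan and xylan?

Fluorescence appears where an epitope is accessible, a primary binds it and stays bound, and a secondary detects that primary. As a rough accounting at fixed exposure:

Signal above background ∝ accessible epitope × fraction holding primary at the end × detection efficiency.

Reading brightness as epitope abundance therefore requires the last two factors to be adequate and steady. At 500 mM NaCl, LM and JIM antibodies can bind inconsistently, probably because salt weakens their hold on the glycan. The middle factor may then fall and fluctuate.

These antibodies come from rat, so a poor anti-rat secondary would dim exactly the same slides through the last factor. Mouse CCRC-M35 shares neither factor with them, and its success settles nothing. Reference wood guarantees the first factor, but in high salt alone it cannot distinguish the other two. We must vary salt while fixing everything else.

1. Make 10 mM potassium phosphate, pH 7.2, with either 5.84 g/L NaCl (100 mM) or 29.2 g/L (500 mM).
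2. Assign replicate adjacent sections to each buffer. Bound primary can detach during any later soak, so use the assigned buffer for every wash and for diluting the secondary. Matching the block and primary diluent is a reasonable precaution.
3. Fix antibody lots, dilutions, timing and exposure. Include reference wood and no-primary sections in both conditions, since reduced salt may increase background.
4. Interpret the outcome. Specific recovery at 100 mM identifies salt as limiting, so repeat the LM labeling there. A reference that is weak in both points to the antibodies. A bright reference beside a weak specimen at 100 mM indicates little accessible epitope, although the polymer could be masked or modified.
5. Compare upright and leaning stems in one reported buffer per antibody, leaving CCRC-M35 on separate slides at 500 mM.

The 100 mM figure is a working value from one laboratory's Arabidopsis practice, and the mechanism is untested. The paired sections show whether it helps in poplar.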